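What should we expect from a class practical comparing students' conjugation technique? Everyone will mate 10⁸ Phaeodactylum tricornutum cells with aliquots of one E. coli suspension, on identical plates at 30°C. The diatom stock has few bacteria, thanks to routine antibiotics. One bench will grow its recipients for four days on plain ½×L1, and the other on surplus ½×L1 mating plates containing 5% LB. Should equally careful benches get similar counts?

Most people would suspect donor variation first, but sharing one suspension takes care of it.

The recipients, though, reach a common test by different routes, and organisms don't shed the effects of their diet on arrival. For reasons still unknown, the same probiotic E. coli can die or multiply in blood serum depending on which medium it grew in.

Your two growth agars are like those two media, with mating as the challenge. In this diatom, the advantage goes to the bench using LB, so the other students would look clumsy through no fault of their own.

Expect growth with 5% LB to give roughly twice the harvest and, even after cell numbers are equalised, twice the exconjugants. The figures come from one strain, and altered physiology is only a proposed cause. Give both benches the LB plates, since a small bacterial population is no reason to avoid them. Grow for four days at 18°C under lights, have students check for overgrowth by microscope, and use 200 µL at 5 × 10⁸ cells/mL for each mating.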